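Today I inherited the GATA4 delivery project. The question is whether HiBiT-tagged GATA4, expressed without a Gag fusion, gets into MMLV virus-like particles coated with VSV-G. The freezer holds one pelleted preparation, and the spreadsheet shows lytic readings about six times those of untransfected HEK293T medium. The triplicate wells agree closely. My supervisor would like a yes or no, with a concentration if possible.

Six times the medium sounds convincing, but what does that comparison test? The sample differs from the blank in having both a tag and a pellet's worth of particles. Particles of this type can light up the lytic assay on their own. With nothing recruiting GATA4, I expect little cargo, so they could account for everything in the spreadsheet. Close triplicates do not help me, and neither would a straight dilution series, because particle background can give both.

So my first job is to make particles with GATA4 lacking the tag. I will prepare three independent batches beside new tagged ones and pellet them identically. I cannot borrow a background value from elsewhere, since its size in our system is unknown. Weak complementation of LgBiT by Gag-Pol or VSV-G peptides might explain it, but that is unproven.

Yields will differ, so each batch gets a p30 ELISA. Then I will fill a single plate with buffer, standards, and every preparation neat, diluted tenfold and diluted a hundredfold.

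After taking off the buffer value, I will use wells in the linear range to work out S = T − U × (Pt/Pu). Here T is my tagged reading, U is my untagged reading, and Pt/Pu is the ratio of tagged to untagged p30 input. If the tagged well holds twice the capsid, I subtract twice U.

I am fixing the decision rule now. S must exceed three standard deviations among the untagged batches, scaled to the tagged input. If it does, I will read a concentration off the standard curve. If it does not, my answer is "undetected above particle background," with no concentration attached.

A narrow pass will need a GATA4 immunoblot. To say the protein is inside, I also need protease protection or fractionation, including the untagged batches, because background from internal proteins could pass for enclosed cargo.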